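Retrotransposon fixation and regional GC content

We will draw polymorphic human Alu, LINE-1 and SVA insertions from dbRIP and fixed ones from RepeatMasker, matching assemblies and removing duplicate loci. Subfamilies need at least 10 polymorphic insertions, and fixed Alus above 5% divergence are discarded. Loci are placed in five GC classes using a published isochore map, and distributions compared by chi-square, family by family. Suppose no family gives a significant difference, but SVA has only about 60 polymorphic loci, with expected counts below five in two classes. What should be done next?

I start with what the chi-square responds to, which is a difference in the proportions of polymorphic and fixed loci across GC classes. If fixation were indifferent to GC, and insertion preferences stable, I would see matching distributions, as here. But a modest real difference could also go undetected in a small sample.

For SVA, two of the five polymorphic cells have expected counts below five, so the usual approximation is questionable. Unless those expectations are near or below one, or the p-value is borderline, I doubt that correcting it will reverse the result. The larger limitation is power. With 60 loci, a proportion near one half has a 95% interval of roughly 13 percentage points either way, and a shift would need to approach 20 points to be detected reliably. No change of test recovers that information.

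I also ask whether the fixed set could hide a difference, since RepeatMasker lists whatever is in the reference, including uncatalogued polymorphic insertions. Removing the dbRIP overlaps from the fixed set deals with the known ones. The remainder would dilute a contrast roughly in proportion to their share, so even 20% contamination would only shrink a ten-point difference to eight. That could matter in the youngest subfamilies, but is unlikely to erase a large family-wide effect.

I would next rerun the SVA comparison as an exact test on the two-by-five table, or obtain a Monte Carlo p-value with fixed margins. Merging adjacent sparse GC classes, chosen by expected counts alone, is a reasonable alternative. I expect it to remain nonsignificant. I would then report the differences in proportions with confidence intervals for all three families, concluding that no association between GC class and fixation was detected among these elements, with the Alu result limited to young copies and the SVA result excluding only large effects.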